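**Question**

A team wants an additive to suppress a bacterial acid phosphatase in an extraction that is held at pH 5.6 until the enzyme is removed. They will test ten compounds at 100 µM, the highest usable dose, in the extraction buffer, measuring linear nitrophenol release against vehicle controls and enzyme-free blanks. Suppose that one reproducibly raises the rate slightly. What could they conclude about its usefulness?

**Model answer**

Spontaneous substrate breakdown might inflate readings, but the enzyme-free blanks correct for that.

Rejecting a candidate after testing one condition can mislead, because effects may reverse elsewhere. For unknown reasons, a ligand that stimulates an acid phosphatase in acid can inhibit it at pH 8. That costs a useful inhibitor only if some other pH matters to the application. Here the enzyme stays at pH 5.6 until removal, so the assay matches the only pH of interest.

The team can take the result at face value. The compound does not inhibit in their buffer at the highest usable dose. They should reject it for this extraction and judge the other nine by the same assay.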